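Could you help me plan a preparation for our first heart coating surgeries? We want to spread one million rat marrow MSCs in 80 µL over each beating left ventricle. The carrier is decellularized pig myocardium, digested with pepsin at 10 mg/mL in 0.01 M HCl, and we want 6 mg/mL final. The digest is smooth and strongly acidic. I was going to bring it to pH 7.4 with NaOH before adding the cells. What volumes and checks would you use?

Your order of addition is right. Adding base first is a problem with the synthetic peptide PuraMatrix, which clumps in the tube and then kills more cells. Sonicating those clumps restores survival but gives a coat that the heart soon sheds.

Your carrier is a collagen-rich tissue digest. It stays liquid when neutralized on ice and assembles on warming, so it can still set after application. It also needs neutralization to stop the pepsin and gel properly. Go ahead with the usual preparation, here scaled to 500 µL.

1. Chill the digest, solutions, tubes and tips, and work on ice.
2. Measure out the digest. You need 500 × 6 ÷ 10 = 300 µL.
3. Add about 30 µL of 0.1 M NaOH in small portions, mixing after each without making bubbles.
4. Add 37 µL of 10× PBS to restore physiological salt. Check the pH and fine-tune it to 7.4.
5. Bring the volume to 400 µL with cold 1× PBS.
6. Shortly before use, suspend 6.25 million cells in 100 µL of cold PBS and fold them in. Each 80 µL now contains one million cells.
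7. Blot the exposed ventricle gently, apply 80 µL slowly, and let it set before closing.

Before the first surgery, warm a spare portion to 37 °C and time its gelation. Digests vary between batches and can take tens of minutes to set. If yours is slow, let each dose begin to thicken before you apply it, so that it does not run off.

Use another portion for live/dead staining, with cells in PBS as the control. Finally, as with any new carrier, apply labeled cells in a pilot animal and confirm that they are on the ventricle an hour after closure. If those routine checks are satisfactory, proceed with the series.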